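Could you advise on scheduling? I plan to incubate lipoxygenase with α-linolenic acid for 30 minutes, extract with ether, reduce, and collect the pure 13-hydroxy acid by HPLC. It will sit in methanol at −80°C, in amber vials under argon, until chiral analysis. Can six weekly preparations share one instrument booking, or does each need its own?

Most people would ask about oxidation, but cold, darkness and argon already deal with that.

The other question is whether the first preparation will change more than the last simply by standing longer in solvent. That happens when a reactive compound is shut in with something it can react with, so that the original steadily gives way to derivatives.

Crude extracts from this substrate can meet that condition. Their 15,16-epoxytriene apparently lives much longer than leukotriene A4, with some lasting through a 30-minute neutral incubation and ether extraction. In methanol it slowly produces a 1:1 pair of 9-methoxy-16-hydroxy compounds that the enzyme never made.

You, however, will purify before storing. Your vials will hold an ordinary hydroxy fatty acid, with no epoxide ring to open, and methanol is a standard, suitable solvent for it. Make one booking after the sixth week, keep the fractions in methanol as proposed, and run them together as six independent replicates.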